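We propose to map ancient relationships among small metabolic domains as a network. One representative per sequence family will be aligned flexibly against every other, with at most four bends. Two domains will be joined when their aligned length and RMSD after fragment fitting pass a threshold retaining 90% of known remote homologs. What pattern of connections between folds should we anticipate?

Review. Oversampled families are the customary objection to such networks, but taking one representative from each answers it.

My concern is that a link is awarded after the objects have been rearranged in its favor. Where building blocks are widely shared, rearrangement can bring strangers into close agreement, since their organization was most of what distinguished them.

Unrelated folds reuse similar helical and strand fragments, and four bends leave room to exploit this. The authors should anticipate surplus links between folds, which could easily be misread as traces of common descent.

I recommend retaining the flexible residue correspondences while basing every link on rigid RMSD, which rejects unrelated pairs better. Drop the fragment transformations, superpose all N matched Cα pairs together in their original conformations, and exclude no outliers. Then fit the weight in RMSD − mN and a fresh threshold on known homologs and decoys, again at 90% sensitivity, and build the network from pairs scoring below it.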